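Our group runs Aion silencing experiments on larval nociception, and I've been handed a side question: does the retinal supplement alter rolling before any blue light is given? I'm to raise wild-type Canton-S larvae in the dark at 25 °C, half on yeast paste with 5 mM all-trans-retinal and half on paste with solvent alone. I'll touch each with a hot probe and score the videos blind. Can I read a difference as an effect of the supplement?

Pre-light behaviour is a concern when larvae express trafficking-enhanced Aion from 20×UAS, which impairs their nociceptive response before activation, on the evidence of one behavioural readout. My larvae are wild type, though. With no Aion in them, there is no introduced channel to conduct in darkness or respond to stray light, and no fusion protein to stress the cells. The supplement is the only thing that differs between my groups. I'll run the assay as planned, compare the proportions that roll, and attribute a reliable difference to retinal feeding.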